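Have you ever wondered what leaves with the fraction you throw away? When versican, a matrix protein, is enriched from diseased aorta, the column holds molecules by their charged sugar chains. Clipped ends without chains escape early, so the collected material understates how much of that end the tissue contained.

Likewise, spinning debris out of a detergent-free worm homogenate removes membrane-bound protein. The share removed can differ between genotypes, so a relocated protein looks scarce, however often you repeat the blot. Both procedures select on something that matters to the answer, which brings me to your proposal.

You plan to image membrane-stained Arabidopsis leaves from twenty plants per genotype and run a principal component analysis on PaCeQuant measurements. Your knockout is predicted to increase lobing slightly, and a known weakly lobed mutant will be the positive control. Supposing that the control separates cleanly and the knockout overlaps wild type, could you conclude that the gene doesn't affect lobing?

Your plot will also describe a retained fraction, the cells that segment successfully. The rest are your clipped ends or your pellet. PaCeQuant probably misses large, highly lobed cells disproportionately, so a more-lobed knockout can look normal while a less-lobed control remains obvious. The analysis itself can also bury modest shifts. You might thus clear the gene wrongly, although overlap is no evidence of extra lobing either.

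Please check a null against semi-manual outlines of independently chosen cells. Hide the genotypes, rule a diagonal across every field, and outline each complete, in-focus cell on it. Gather 60–100 per genotype in each of two or three replicates, and analyse area, circularity and solidity by plant. Write "unchanged lobing" only if that sample's confidence interval rules out an effect you would care about.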